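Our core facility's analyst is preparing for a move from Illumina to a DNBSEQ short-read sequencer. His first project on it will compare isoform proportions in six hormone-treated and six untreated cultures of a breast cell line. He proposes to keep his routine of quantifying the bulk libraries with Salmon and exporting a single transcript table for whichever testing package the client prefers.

Short reads remain ambiguous on this instrument, so expect the pattern known from simulated mouse data. Dividing counts by quantification overdispersion fixes DEXSeq's gene-level false discovery rate (FDR), leaves DRIMSeq little better, and hurts satuRn's ranking. His export should therefore depend on the package. The best-ranking option, with FDR controlled, is edgeR's glmQLFit and diffSplice on Salmon counts divided by catchSalmon's `Overdispersion` (100 Gibbs resamples), then filtered and normalized. Division's part in that success is unclear. Since outcomes vary by lab, he should simulate matching reads, and make edgeR standard if it holds up.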